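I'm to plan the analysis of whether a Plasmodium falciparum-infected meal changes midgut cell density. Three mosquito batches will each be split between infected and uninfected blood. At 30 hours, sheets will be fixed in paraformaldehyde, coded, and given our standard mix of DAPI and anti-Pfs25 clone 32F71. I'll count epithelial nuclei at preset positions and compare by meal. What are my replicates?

Observer bias is the obvious worry, but the coding handles that.

I also notice a single-site probe being applied after crosslinking, which can make a target vanish if its site changes. Huntingtin clumps can likewise look hollow with one antibody and solid with another, probably through differing site availability. Indeed, 32F71 apparently misses paraformaldehyde-fixed ookinetes, so my infected sheets may well look parasite-free.

To mislead me, though, that signal would have to enter the analysis. The meal defines my groups, the positions are preset, and DAPI supplies the counts. Even a completely dark antibody channel changes no number.

I'll keep the protocol, average the fields within each gut, and then average guts within each batch and meal. The three paired differences between meals are my replicates.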